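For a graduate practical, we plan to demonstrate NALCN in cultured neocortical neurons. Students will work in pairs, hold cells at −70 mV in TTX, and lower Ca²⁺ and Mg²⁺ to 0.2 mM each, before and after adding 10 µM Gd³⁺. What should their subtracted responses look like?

Your demonstration equates an inhibitor's effect with one process, but a second affected process would show up in the same number. Endocytosis inhibitors, for example, can also reduce DNA particles' attachment to cells, for unknown reasons, exaggerating the apparent block of entry.

In these neurons the error runs the other way. Low divalents probably also recruit an outward current that Gd³⁺ blocks, so expect small inward responses, and some outward ones. Students could decide that NALCN is absent.

Have them repeat the subtraction from −100 to −50 mV. Contamination appears minimal at −100 mV, and 0.7 times that value approximates NALCN at rest. Explain that this driving-force scaling sets no ceiling: if NALCN loses conductance with hyperpolarization, as it can in cell lines, their answer will be low.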